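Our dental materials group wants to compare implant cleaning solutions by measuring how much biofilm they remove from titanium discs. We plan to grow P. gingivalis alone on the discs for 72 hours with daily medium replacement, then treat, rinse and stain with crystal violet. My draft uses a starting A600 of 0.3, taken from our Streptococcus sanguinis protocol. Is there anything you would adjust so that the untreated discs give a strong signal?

Start at A600 0.01, calculating stock volume as 0.01 × final volume ÷ stock A600. A density that suits S. sanguinis could leave you nothing to clean. On plastic, heavily seeded P. gingivalis can form little or no biofilm, while 0.01 takes hold despite daily feeding.

That evidence is slim and may not extend to titanium. Before testing cleaners, seed discs at 0.003, 0.01, 0.03, 0.1 and 0.3 from three independent cultures, and choose by post-rinse staining above a medium-only disc. If discs stay bare in cloudy wells, try a lighter inoculum first.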